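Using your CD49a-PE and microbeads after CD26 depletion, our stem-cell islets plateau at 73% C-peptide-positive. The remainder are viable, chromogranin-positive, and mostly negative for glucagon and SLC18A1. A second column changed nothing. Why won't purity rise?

My best bet is that the remainder are largely δ cells, which glucagon and SLC18A1 staining would leave unidentified. CD26 mainly removes α-like cells, and δ cells can follow β cells through CD49a capture. A second column removes loosely trapped cells but recaptures anything carrying beads, which would explain your plateau. This carryover may not happen with every line or protocol, so confirm it in yours.

Stain the final fraction for somatostatin, C-peptide and NKX6.1, with HHEX, pancreatic polypeptide and ghrelin on a second aliquot. Plate sparsely so that neighbors don't look double-positive, and count several hundred DAPI-stained cells. By flow, also compare the CD49a-PE brightness of the C-peptide-positive and negative cells. That should separate three possibilities:

- Somatostatin and HHEX positivity without C-peptide identifies δ cells. If they are dimmer for CD49a than the β cells, try two- and fourfold less antibody, or sort the brightest cells by FACS, accepting a lower yield. If the signals overlap, adjusting the columns won't help.
- NKX6.1 positivity without other hormones suggests immature or degranulated β cells. Check proinsulin and your C-peptide gate, then restain after two or three days of recovery at about 5.5 mM glucose. If they stay negative, try another one to two weeks of maturation before sorting.
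- Pancreatic polypeptide or ghrelin marks other endocrine lineages. These are usually minor, and a large population is best tackled earlier, by improving the PDX1/NKX6.1 double-positive fraction before endocrine induction. That is also the first upstream change I'd try for excess δ cells.

For secretion assays or transplantation, I would accept 73%, which is close to the roughly 80% that good CD49a enrichments reach. Record the δ fraction for each prep, because somatostatin restrains insulin release and can look like a functional difference between batches. Count C-peptide/somatostatin double-positive cells separately too, since they inflate apparent β cell purity.

If you need over 90%, change the selection method. An INS reporter line is the most dependable route for live cells. For endpoints that tolerate fixation, sort on intracellular C-peptide and NKX6.1 while excluding somatostatin. For expression studies, single-cell RNA-seq lets you analyze the β cells without purifying them further.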